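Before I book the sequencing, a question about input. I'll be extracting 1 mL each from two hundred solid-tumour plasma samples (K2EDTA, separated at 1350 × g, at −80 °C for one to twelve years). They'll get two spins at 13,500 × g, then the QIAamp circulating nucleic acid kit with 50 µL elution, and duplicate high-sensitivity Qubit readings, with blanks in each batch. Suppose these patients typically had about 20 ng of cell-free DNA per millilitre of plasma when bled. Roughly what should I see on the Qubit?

Twenty nanograms in 50 µL gives 0.4 ng/µL at complete recovery. Allowing roughly 70–90% recovery brings that to about 0.3 ng/µL.

Twelve years of storage might raise concern about degradation, but nuclease activity is negligible at −80 °C, EDTA inhibits it further, and cell-free DNA is already short and largely protected by nucleosomes. To change your planning, the older samples would need to lose something like half their DNA, which is unlikely unless they have been thawed repeatedly.

In the other direction, any leukocytes left after the 1350 × g spin could lyse on freezing and release DNA that your later spins won't fully remove. Doubling the yield would take about 3,000 cells per millilitre. That could happen in tubes where the buffy coat was disturbed, but with careful separation I would expect occasional high values rather than a large shift in the median.

Expect typically about 0.3 ng/µL after allowing for the blank, or roughly 15 ng per sample, with a wide spread between patients and a tail of high values. Using 2 µL per reading puts about 0.6 ng in each assay tube, within the high-sensitivity range, and leaves roughly 12–14 ng for library preparation.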